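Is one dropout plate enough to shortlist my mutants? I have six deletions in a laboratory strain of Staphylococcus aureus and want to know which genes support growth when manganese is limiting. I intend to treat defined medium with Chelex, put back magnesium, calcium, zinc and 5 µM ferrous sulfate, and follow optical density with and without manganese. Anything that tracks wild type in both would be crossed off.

Add an iron-free condition before you cross anything off. The manganese-sensitive ΔrsaC mutant lags behind wild type when manganese, iron and zinc are all absent, yet 1 µM iron is enough to reverse that. Your recipe has five times as much. Your six won't necessarily act like ΔrsaC, but your plate would miss any that do.

Restore only 1 mM MgCl₂ and 100 µM CaCl₂ after Chelex. Grow overnight cultures in that base, then dilute 1:100 into plain base, separate 1 µM additions of manganese, iron and zinc, and your original dropout. Include wild type throughout, plus ΔrsaC if you have it.

Keep every mutant whose defect manganese corrects, including those that iron corrects too. With several metals missing, you still need separate evidence of specificity. One way is to use calprotectin in defined medium, compare the deletion in a manganese-importer-deficient background with that parent, and back this up with a manganese-starvation reporter.

Your original recipe is fine for any mutant whose defect shows in it. Choose the rest of your shortlist from the iron-free wells.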